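A crystallographic fragment screen is meant to find small molecules bound to a protein, by flagging density that differs from the average of many crystals. Floppy loops differ between crystals too, and can supply most of the apparent hits. Crystals soaked in solvent alone expose this background.

Genotyping single nuclei from amplified transcripts can likewise yield too many mutants, even in lineages that should have none, possibly through chimeric molecules and misread barcodes. Bulk DNA provides an outside check. Both methods inspect masses of ordinary material and count every oddity as a discovery.

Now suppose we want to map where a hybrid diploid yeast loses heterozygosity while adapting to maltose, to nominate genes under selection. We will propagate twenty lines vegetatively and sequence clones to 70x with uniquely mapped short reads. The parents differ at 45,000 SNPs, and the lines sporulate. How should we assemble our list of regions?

We too are searching a largely unchanged background, where occasional mistakes can rival real exceptions. Markers are our crystals or nuclei, and brief homozygous runs our doubtful hits. Neighbouring SNPs share reads, so they can be wrong together. We could end up chasing genes that never changed.

Even with indel realignment, runs under ten SNPs, especially two or three, can be false, probably from diploid genotyping error. Start by requiring ten, an empirical figure. Then sequence all four spores of a tetrad from several lines: true tracts segregate 4:0, while 2:2 reveals surviving heterozygosity. Set your cutoff where contradictions cease, and nominate genes from shorter runs only after independent confirmation.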